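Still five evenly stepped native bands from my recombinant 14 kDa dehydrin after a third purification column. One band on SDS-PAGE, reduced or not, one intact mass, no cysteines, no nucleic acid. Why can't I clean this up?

There is probably nothing left to remove. One SDS band and one intact mass say the protein is pure, and an evenly stepped ladder most likely represents noncovalent oligomers of the dehydrin itself. SDS and ordinary denaturing mass spectrometry break these apart, while any species you isolate on a column can reassemble into the same mixture. Small disordered proteins can form such ladders, but this varies with the protein and gel system, so check yours.

The quickest test is to cut each band from an unstained native lane, using a stained neighbour as a guide, and rerun it. If each regenerates the ladder, the forms interconvert and no column will help. If each keeps its position, you may have long-lived assemblies, perhaps formed during boiling, freeze-drying or concentration. In that case, try 6 M urea followed by dialysis at low protein concentration, which a disordered protein should tolerate. Use fresh urea without heating, since carbamylation creates its own charge ladder.

On the same gel, run a dilution series from about 2 to 0.1 mg/mL, loading equal mass where possible and silver staining if needed. A shift towards one band on dilution supports reversible association. Include a sample with 5 mM EDTA, because many dehydrins are histidine-rich and can be bridged by metals, particularly after a nickel column. If that collapses the ladder, dialyse against EDTA and then metal-free buffer, and remove any His tag.

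The less likely alternative is deamidation, which adds a negative charge but only 1 Da per step, so a low-resolution mass could miss it. Suspect this if the bands resist dilution, EDTA and urea, and confirm by isoelectric focusing in urea or peptide mapping. The remedy is a fresh preparation avoiding heat and alkaline pH.

If your experiments need a monomer, check by SEC-MALS or analytical ultracentrifugation in your working buffer, since gel stacking can itself drive association. Ordinary gel filtration standards will mislead you because disordered monomers elute like much larger proteins. Native gel markers can mislead too, so don't use them to count subunits per band. If you don't need a monomer, stop purifying and use it. In any later binding gels, run the dehydrin alone at the same concentration so that you don't mistake one of its oligomers for a complex with a partner.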